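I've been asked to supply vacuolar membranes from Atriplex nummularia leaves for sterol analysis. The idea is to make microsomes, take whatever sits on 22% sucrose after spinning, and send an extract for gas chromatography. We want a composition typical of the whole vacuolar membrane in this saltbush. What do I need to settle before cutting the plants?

I need to know what I'd be throwing away. Salicornia bigelovii shoot tonoplast bands around 26–31% sucrose overnight, so a 22% cut risks missing much of it. That isn't established for saltbush, so I'll test one aliquot on our step. I'll blot equal proportions of the upper band, lower layer and pellet for V-ATPase, plus plasma membrane and thylakoid markers. If the top is fairly clean and holds most of the V-ATPase, the plan stands. Otherwise I'll run a continuous 20–45% gradient overnight and extract the pooled V-ATPase peak.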